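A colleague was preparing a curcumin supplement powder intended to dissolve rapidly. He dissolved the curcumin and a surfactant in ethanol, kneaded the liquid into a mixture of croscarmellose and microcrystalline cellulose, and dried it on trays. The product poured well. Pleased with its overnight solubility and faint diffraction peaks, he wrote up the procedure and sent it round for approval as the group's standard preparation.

Approval should wait, because nothing here measures speed. Good solubility and weak crystal peaks can both belong to a powder that releases sluggishly. The step to examine is drying with the microcrystalline cellulose, which may help or hurt compared with simply blending dry ingredients.

He should make a second batch in which only croscarmellose, about 2.5 parts per part of curcumin, meets the solution. It should spend a day at 40 °C and be sieved to roughly 0.3–0.85 mm before the cellulose is stirred in. He should then run dissolution on that batch, a dry blend and his original product, sampling closely around the first ten minutes. The two solvent-treated batches must share their composition and sieve fraction.

If the original lags despite similar solubility, a matrix effect is possible, though that would not prove the cause. He should change the order before raising the surfactant, which may leave a slow batch just as slow. Support for adding cellulose last comes from ezetimibe, and laboratories do not all agree. If his original wins with curcumin, he should keep it.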